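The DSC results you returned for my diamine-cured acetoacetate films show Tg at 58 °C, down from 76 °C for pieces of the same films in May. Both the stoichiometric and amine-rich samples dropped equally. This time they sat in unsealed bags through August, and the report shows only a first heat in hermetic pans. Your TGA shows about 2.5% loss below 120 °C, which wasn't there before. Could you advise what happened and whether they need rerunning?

The films most likely absorbed water over August, which plasticised them. The new 2.5% loss is enough to explain an 18 °C drop, and hermetic pans keep that water in during the scan. The equal shift in both formulations also fits moisture. So 58 °C is a fair value for the films as stored, but they do need rerunning for comparison with May.

1. Dry a piece of each under vacuum at about 60 °C to constant mass, at least overnight, and cool in a desiccator. Expect roughly 2.5% loss.
2. Run heat, cool, heat at the May rate, under nitrogen in pierced pans, going to about 140 °C. Compare the same heat as was reported in May.
3. If time is short, run undried pieces that way with a 15 minute hold at 120 °C, and read the second heat.

A return to about 76 °C confirms moisture. If Tg stays low after drying, check for hydrolysis by comparing FTIR and solvent swelling with any earlier data or well-sealed pieces. Heating can reform hydrolysed linkages, so take the spectrum beforehand.

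Store future samples sealed with desiccant, and keep the 58 °C result, since it shows what to expect in humid service.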